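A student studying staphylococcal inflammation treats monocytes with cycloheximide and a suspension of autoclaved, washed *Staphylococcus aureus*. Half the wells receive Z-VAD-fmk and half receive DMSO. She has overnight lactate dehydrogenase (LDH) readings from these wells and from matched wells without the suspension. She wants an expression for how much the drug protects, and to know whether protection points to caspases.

LDH release records membrane rupture whatever its cause, so a drug can lower it by blocking any enzyme on the way to rupture, whether host or microbial.

Each reading is background plus stimulus-induced release. Let V and D be the stimulated readings with vehicle and drug, and V₀ and D₀ their matched backgrounds. Induced release is then V − V₀ without drug and D − D₀ with it. Their ratio gives the fraction remaining, so:

Protection = 1 − (D − D₀)/(V − V₀).

Nothing in this expression identifies the target. That matters when live *S. aureus* reaches the epithelial cytosol, because its protease staphopain A promotes apoptosis-like death and is itself inhibited by Z-VAD-fmk. One would then need to compare protection across wild-type, protease-deficient and complemented strains.

Here the bacteria were autoclaved and washed. They carry no active staphopain and cannot make any, so the drug's possible targets belong to the monocytes. She can apply the formula directly and read protection as evidence for caspase involvement, with the customary caveat about host cathepsins and calpains.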